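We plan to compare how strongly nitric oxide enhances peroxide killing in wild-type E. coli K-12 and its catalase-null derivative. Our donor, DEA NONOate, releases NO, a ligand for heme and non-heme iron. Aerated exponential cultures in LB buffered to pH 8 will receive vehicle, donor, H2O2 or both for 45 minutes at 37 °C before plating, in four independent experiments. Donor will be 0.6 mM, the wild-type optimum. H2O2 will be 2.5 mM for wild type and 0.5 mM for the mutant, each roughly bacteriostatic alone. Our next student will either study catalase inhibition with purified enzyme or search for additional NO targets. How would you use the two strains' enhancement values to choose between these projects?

The tempting rule is that enhancement lost in the mutant points to catalase, while enhancement retained points to other targets. Its validity depends on where the NO goes in each culture.

The donor decomposes more slowly at pH 8, but at 37 °C it should release most of its NO within 45 minutes. Release and loss to oxygen should be similar for both strains, so neither undermines the comparison.

In wild type, NO can bind catalase heme and preserve peroxide that would otherwise be cleared. It can also inhibit respiratory oxidases, leaving more reducing power to recycle iron for Fenton chemistry. However, NO binds the loose ferrous iron that peroxide needs to damage DNA, and this can protect cells. Net killing therefore reflects opposing effects, consistent with the donor having an optimum.

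The mutant receives the same donor with a fifth of the peroxide, raising the nominal donor-to-peroxide ratio from 0.24 to 1.2. It also lacks catalase as a possible NO sink. If NO and peroxide compete for iron, the wild-type optimum could lie in the mutant's protective range. Enhancement could then vanish even though additional targets exist, sending the student to purified catalase for the wrong reason. This is a risk rather than a certainty, but matching bacteriostasis with peroxide alone does nothing to exclude it, and four replicates would simply reproduce it.

The two outcomes are thus unequally informative. Clear enhancement in the mutant, beyond the effects of either agent alone, would be strong evidence for a catalase-independent action. Weak or absent enhancement would be ambiguous, and the difference between strains would not measure catalase's share.

The project should not be assigned from these two values alone. First titrate the donor in the mutant at 0.5 mM H2O2, from about 0.02 to 0.6 mM, including the ratio-matched 0.12 mM and corresponding donor-only cultures. Substantial, reproducible enhancement at any dose favors the search for additional targets. Little enhancement across the whole range, alongside a strong wild-type response, favors purified catalase.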